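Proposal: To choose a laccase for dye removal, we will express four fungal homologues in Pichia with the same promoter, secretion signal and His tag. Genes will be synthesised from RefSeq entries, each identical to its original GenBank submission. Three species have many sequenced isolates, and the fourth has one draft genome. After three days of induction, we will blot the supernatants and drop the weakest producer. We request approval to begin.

Review: The agreement between databases offers less assurance than it seems to, because a RefSeq record usually copies the submission. When all the evidence descends from one reading, a local mistake travels unchallenged into the synthetic gene. It needn't be conspicuous, since five wrong residues in 700 still leave over 99% identity.

Your fourth enzyme is exposed in this way. Its record may well be correct, but a damaging error would lower its rank, and you might discard a good producer without ever having made its real protein.

Glycoprotein H of rhesus lymphocryptovirus shows the risk. Near residue 614, its RefSeq sequence carries a probable assembly error that leaves the frame open but removes a cysteine, and that version expresses very poorly. Uniform vectors and tags give no protection against this.

Please sequence the fourth gene from the source strain before ordering, and check the others against independent assemblies. Align the translations with several laccases and inspect every disagreement, particularly lost cysteines, new prolines and mismatches next to a gap. Choose the version that reads and conservation both support. Where versions differ, express them side by side before dropping that candidate.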